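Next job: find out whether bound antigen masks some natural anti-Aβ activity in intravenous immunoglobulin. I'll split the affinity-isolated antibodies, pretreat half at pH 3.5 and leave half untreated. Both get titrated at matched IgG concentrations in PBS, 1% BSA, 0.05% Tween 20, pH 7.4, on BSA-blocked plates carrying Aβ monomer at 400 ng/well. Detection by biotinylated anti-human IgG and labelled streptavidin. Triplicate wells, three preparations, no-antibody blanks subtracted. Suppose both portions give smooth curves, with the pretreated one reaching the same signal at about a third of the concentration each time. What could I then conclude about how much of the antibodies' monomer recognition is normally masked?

The assay responds to any IgG retained in a well, whatever holds it there. A threefold shift could reflect freed Aβ-binding sites, but acid can also partly unfold IgG, producing polyreactive molecules and aggregates that persist after neutralisation. Because natural anti-Aβ binding is generally weak, a small, newly sticky fraction could plausibly triple the apparent activity.

If no masking antigen were present at all, this change could still give smooth, reproducibly shifted curves. No-antibody blanks cannot reveal it, and matching IgG concentrations does not correct it. BSA and Tween reduce binding to blocker and plastic, but need not prevent induced binding to a hydrophobic peptide coat. Moreover, affinity isolation favours antibodies with free sites, and any acid elution would already have released much bound antigen.

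The result therefore shows roughly threefold greater plate binding after acid treatment, but not that two-thirds of monomer recognition is normally masked. Induced polyreactivity is the likelier contributor. Both portions should be titrated on BSA-only wells and unrelated protein coats, with soluble Aβ competition, and acid-treated column flow-through should be tested too. Gains on unrelated coats or in flow-through would indicate newly created binding. An Aβ-selective gain, together with evidence of released antigen, would support unmasking.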